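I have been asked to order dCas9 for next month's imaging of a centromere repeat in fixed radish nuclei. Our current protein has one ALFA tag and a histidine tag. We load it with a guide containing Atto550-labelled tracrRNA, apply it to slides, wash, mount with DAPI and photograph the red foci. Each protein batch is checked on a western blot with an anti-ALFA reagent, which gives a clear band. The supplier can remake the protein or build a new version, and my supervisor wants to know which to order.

I should reorder the protein as it is. I paused over this because tag number matters a great deal when foci are detected with an anti-ALFA minibody, a nanobody fused to rabbit Fc, followed by a fluorescent secondary antibody. With that stain, brightness rises almost in proportion from three tags to twelve. I would then ask for six at each terminus, expecting about twice the signal of three at each. I would stop there, since twelve at each end labels more weakly and adds background.

Our slides, however, never meet an antibody. The red light comes from the dye on the tracrRNA, and each bound complex carries the same amount of dye however many tags the protein has. The ALFA tag serves only the blot, where the band is already clear. A new construct would cost time without brightening our foci.

I will have the batch checked on the blot as usual, then stain one slide with it and one with the old stock, matching protein concentration and exposure. If the red foci look alike, we can start imaging.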